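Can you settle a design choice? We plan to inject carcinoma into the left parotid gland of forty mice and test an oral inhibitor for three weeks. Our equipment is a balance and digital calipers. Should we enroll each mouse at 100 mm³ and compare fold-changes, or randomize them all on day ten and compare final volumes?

Your first option relies on an early reading that spans several tissues. Such catch-all measurements flatter a minor component, much as a seaweed precipitate weighed as alginate includes plenty that isn't alginate.

Gland, skin and jaw muscle could all count as tumor, admitting failed implants and flattening growth ratios.

In the neighboring cheek, 100 mm³ by calipers can be almost entirely normal tissue, even with blinded duplicates. I suspect the parotid is similar, and measuring uninjected mice blind would test that. Since you lack imaging for baselines, choose day ten, a reasoned though untested fallback. Exclude nobody for a small reading, hide treatment and previous values from the measurer, and compare final absolute volumes with no fold-change.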